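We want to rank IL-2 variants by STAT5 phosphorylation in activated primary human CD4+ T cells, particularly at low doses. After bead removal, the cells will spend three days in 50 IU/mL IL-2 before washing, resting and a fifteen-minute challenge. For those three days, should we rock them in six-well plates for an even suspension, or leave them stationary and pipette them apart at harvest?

Think of those three days as part of the assay, because they set the sensitivity of your detector. A preparation step that makes living material more uniform can also change how responsive it is, especially if it interrupts signals that the cells give one another.

Your low-dose response depends on CD25, which completes the high-affinity IL-2 receptor. With less of it, curves could shift towards higher doses, and variants that differ in CD25 binding could look more alike than they are.

I would leave the plates stationary. Gentle rocking can lower surface CD25, along with ICAM-1, on cells that are already activated and receiving IL-2. Cytokine in the medium may be a poor substitute for exchange inside clusters, though that hasn't been tested.

Not all labs get the same result, so run a small check if rocking appeals for later batches. Put one donor's activated cells into identical rocked and stationary plates at matching volume and density, and repeat with a few more donors. Measure both markers at the split, at about 48 hours and at challenge. Base the decision on fluorescence intensity, as cell counts and percent positive can hold steady while receptor levels fall.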